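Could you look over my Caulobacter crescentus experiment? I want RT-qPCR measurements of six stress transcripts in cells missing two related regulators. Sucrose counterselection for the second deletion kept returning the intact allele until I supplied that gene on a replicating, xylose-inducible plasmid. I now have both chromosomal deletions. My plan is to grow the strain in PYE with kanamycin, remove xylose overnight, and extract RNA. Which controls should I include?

The most useful change is to find out whether this strain can now do without its plasmid. Sucrose plates tell you which recombinants were easy to recover. A crossover bias or slightly slower growth can make a viable double mutant seem impossible.

This matters because a little regulator made without xylose may keep your targets near their single-mutant levels. Kanamycin and the cost of carrying a plasmid can also disturb stress transcripts in either direction.

Begin by freezing a reference stock. Start three separate cultures in PYE lacking both kanamycin and xylose, plus a wild-type control carrying the plasmid. Transfer daily at 1:1,000 for several days, allowing roughly ten doublings each time. At every transfer, obtain single colonies and replica plate onto PYE with and without kanamycin. Store the first sensitive isolates. Use PCR to verify the two deletions and the absence of the vector, with one primer pair internal to the complementing gene.

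Next, send the original parent, the plasmid carrier and the cured isolates for genome sequencing. All three cultures descend from one construction, so they could agree perfectly and still share a suppressor.

Should an additional mutation appear, test it before labeling it. Express the intact gene in the cured strain, verify that expression, and follow growth. A decline points to suppression, and no change weighs against a loss-of-function suppressor. Separately, knock out that gene in the parent and measure your six transcripts. List the mutation in the genotype whatever you find.

Finally, extract RNA from the cured double, both singles and wild type, all free of plasmid and grown in plain PYE. Collect growth curves too.

Xylose withdrawal is your fallback if only the control sheds the plasmid, or if cured isolates are severely impaired or suppressor-dependent. You would then quantify residual regulator and report a depletion. Experience with curing such strains is limited, so viability has to be established for yours.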